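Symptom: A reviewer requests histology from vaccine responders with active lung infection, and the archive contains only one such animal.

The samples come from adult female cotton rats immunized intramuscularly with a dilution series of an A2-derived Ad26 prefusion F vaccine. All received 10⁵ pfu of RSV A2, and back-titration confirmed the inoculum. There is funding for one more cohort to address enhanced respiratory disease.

The usual response is to dilute the vaccine further and give ten times as much A2. That mostly produces infected nonresponders, because rats that seroconvert still keep the matched virus out of their lungs. The heavier inoculum also tends to inflame the alveoli in every group, making the comparison harder to read.

Spend the cohort on weak responders facing the other subgroup. Keep the inoculum at 10⁵ pfu, substitute RSV B Wash 18537, and immunize mainly near 2×10⁵ particles, extending to 6×10⁵. The substitution achieves little by itself, since a million particles already cross-protects most animals. Allow seven weeks before challenge and five days before necropsy.

These doses are established for just one vaccine and one B strain. Reserve some rats to find where about three in four seroconvert, and divide your required number of infected responders by the fraction that pilot yields.

Show the reviewer infected responders separately from protected responders and infected nonresponders, each against formalin-inactivated vaccine, mock vaccination and prior infection. A pooled average could conceal a modest rise in alveolitis.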